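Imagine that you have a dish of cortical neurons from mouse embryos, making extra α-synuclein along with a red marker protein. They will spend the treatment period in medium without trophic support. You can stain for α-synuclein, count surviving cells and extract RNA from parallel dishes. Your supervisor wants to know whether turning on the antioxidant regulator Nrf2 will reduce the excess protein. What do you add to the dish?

Add 1 µM trichostatin A for 8 hours, and then 250 nM CDDO-TFEA for 24 hours. You need both. These neurons hold Nrf2 under epigenetic repression, which the first drug relieves, and the second then activates the pathway. Together they bring the excess α-synuclein down.

Many of you would have reached for tBHQ, the textbook activator. Here is the thing to remember: even after trichostatin A, 10 µM tBHQ produces no detectable fall. You would tell your supervisor that Nrf2 cannot do the job, and you would be wrong.

Why the difference? We know that tBHQ switches on the stress gene Jun without needing Nrf2, and that it kills neurons at 10 µM and above, so adding more is no escape. Perhaps its oxidative stress offsets the benefit. Perhaps that dose just activates Nrf2 too little. The question is open.

Now let us make your result believable. First, grow the neurons without astrocytes, because astrocytes will induce Nrf2 targets while the neurons do nothing. Second, titrate your activator, using Srxn1 in a separate astrocyte culture to see activation, and Jun and survival in neurons to see harm. Third, show that trichostatin A raises Nrf2 mRNA, for which a 16-hour exposure serves. Fourth, run the two-drug schedule next to vehicle, each drug alone and Nrf2-knockout neurons, and confirm that the pair induces Hmox1 and Nqo1.

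Finally, measure α-synuclein itself. Neither rising targets nor quiet Jun proves that the protein has fallen. Read Jun and count survivors in the combination dishes too, because although brief CDDO-TFEA alone is tolerated, we cannot yet say how well the pair is.

If someone offers you another activator, test it beside CDDO-TFEA after the same pretreatment. Keep the one that leaves you with less α-synuclein and healthy neurons.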